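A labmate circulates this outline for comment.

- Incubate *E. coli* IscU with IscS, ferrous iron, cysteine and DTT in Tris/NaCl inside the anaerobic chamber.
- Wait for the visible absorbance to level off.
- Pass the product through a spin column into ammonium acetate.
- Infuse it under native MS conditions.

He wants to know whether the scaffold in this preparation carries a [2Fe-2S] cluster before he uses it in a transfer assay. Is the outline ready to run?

The cluster is made in Tris/NaCl before the protein ever meets ammonium acetate. That order of events makes the plan sound, because acetate works for spraying cluster that is already assembled.

Trouble arises when IscS has to build the cluster on IscU in the spray solution, as it does when the reaction is followed by continuous infusion. Ammonium acetate inhibits that assembly and can make active proteins seem inactive. Such work calls for an optical comparison of acetate, formate and Tris/NaCl first. Here the spray solution only carries a finished product, so you need neither that comparison nor a change of buffer.

I would run it as follows.

1. Assemble anaerobically as planned, and follow absorbance at 456 nm until it levels off. Set aside some untreated IscU as a mass reference.

2. Equilibrate the spin column with oxygen-free 250 mM ammonium acetate, pH 8. Exchange the product inside the chamber to remove Tris, sodium and excess reagents, which would otherwise degrade the spectrum.

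3. Exchange the reference in the same way, and measure the protein concentration of both samples before diluting them for spraying.

4. Load a gastight syringe and infuse promptly, since the cluster is sensitive to air. Use gentle source settings so that it stays on the protein.

5. Deconvolute both spectra. Look for a species about 175 Da heavier than apo-IscU, corresponding to two iron and two sulfur atoms, and confirm the assignment across several charge states.

6. Report which species are present, without treating their peak heights as solution percentages. Loosely bound iron may be lost on the column, but your question concerns the assembled cluster.

I approve the outline as written. Spray in ammonium acetate, and take the preparation on to the transfer assay once the cluster-bound mass is confirmed.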